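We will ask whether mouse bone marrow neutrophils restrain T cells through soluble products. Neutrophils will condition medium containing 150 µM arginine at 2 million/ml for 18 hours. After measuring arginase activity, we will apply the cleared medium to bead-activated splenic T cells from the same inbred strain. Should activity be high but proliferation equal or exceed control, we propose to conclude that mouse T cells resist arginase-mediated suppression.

Most readers will worry about a response to foreign tissue antigens, but both cell types come from one inbred strain.

My concern is that a single early collection stands in for a process that takes time. An enzyme assay reports how quickly substrate could be consumed under ideal conditions, and says little about how much has gone. Until enough has gone, any faster activity pushing the other way can decide the result.

Here the T cells may receive abundant enzyme together with adequate arginine, and possibly a stimulant. They would be called resistant without ever having been starved.

With human neutrophils, conditioning time sets the direction of the effect. A small stimulatory factor appears within minutes, and supernatants taken by 24 hours can enhance division despite high arginase activity. Suppression takes over only after about 48 to 72 hours. Whether mouse cells behave this way is a suspicion that needs testing.

Please collect at 30 minutes and at 24, 48 and 72 hours, with and without 1 mM nor-NOHA from the start. Include inhibitor-only and arginine-free controls, and measure arginine at harvest and after T cell culture. If the human pattern holds, early samples should stimulate, while late ones should suppress unless the enzyme is blocked. Claim resistance only if division continues when arginine is demonstrably depleted.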